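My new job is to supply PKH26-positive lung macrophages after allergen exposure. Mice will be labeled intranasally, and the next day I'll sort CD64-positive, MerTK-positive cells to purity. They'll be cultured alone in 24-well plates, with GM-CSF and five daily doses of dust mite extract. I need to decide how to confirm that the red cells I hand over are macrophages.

Several days of stimulation leave room for something to appear and vanish unseen. In worm embryos, a DNA-unwinding enzyme can assemble on chromosomes, fail to activate and be gone before anyone inspects mitosis.

The equivalent in a mite-challenged lung is temporary labeling of dendritic cells, which can then be counted as residents even though monocytes and granulocytes look clean. That's why specificity in animals has to be checked during allergen challenge.

For that to happen, though, another cell type must be there to receive the dye. My sort removes the others before any allergen is added, so label passing between cells can only reach another macrophage.

I'll do the ordinary checks of viability, macrophage markers and labeled fraction at plating and at handover, with no intermediate harvest. Labeled interstitial macrophages are expected alongside alveolar ones, so I'll record the starting fraction for each.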